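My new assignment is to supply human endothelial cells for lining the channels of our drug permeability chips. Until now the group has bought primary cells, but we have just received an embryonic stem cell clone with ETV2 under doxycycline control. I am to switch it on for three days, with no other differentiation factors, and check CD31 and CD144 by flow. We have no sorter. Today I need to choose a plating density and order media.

The usual first choice would be sparse plating in Advanced DMEM/F12, as for mesoderm protocols. With ETV2 alone, that medium would leave roughly two thirds of my cells unconverted, and the insulin in it is partly responsible. I will order plain DMEM/F12 and add no insulin-containing supplements. I will plate 2 million cells per well in six-well plates, rinse the nearly confluent monolayers next day, and feed that medium with 1 µg/mL doxycycline daily. I expect over 95% purity at 72 hours, which I will verify, and must allow for net cell loss.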